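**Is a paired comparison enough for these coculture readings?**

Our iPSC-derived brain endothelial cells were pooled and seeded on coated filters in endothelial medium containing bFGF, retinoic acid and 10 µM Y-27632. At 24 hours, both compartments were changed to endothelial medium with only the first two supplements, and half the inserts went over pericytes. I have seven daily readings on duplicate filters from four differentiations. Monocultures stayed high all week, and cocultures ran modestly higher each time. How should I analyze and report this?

**Best answer**

Go ahead with the paired comparison, and interpret a supported increase as additional tightening by pericytes.

Such a gain is suspect when endothelial cells have been replated without ROCK inhibitor. Their resistance can then be roughly halved, and pericytes may simply restore it. Your whole pool received Y-27632 for the first day, and the controls held up through the week, so that explanation doesn't apply. You can work with the data you have.

1. Convert every reading using TEER = (sample resistance − blank resistance) × filter area, which gives Ω·cm².
2. Average the duplicate filters for each condition, day and differentiation. Your sample size is four, because filters from the same differentiation are technical replicates.
3. Find the peak of each averaged curve, using the same rule in both conditions. If you specified another endpoint beforehand, keep that as the primary one.
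4. Subtract the monoculture peak from the coculture peak within each differentiation.
5. Calculate the mean and standard deviation, s, of those four differences. The paired statistic is t = mean/(s/√4), with three degrees of freedom. The 95% confidence interval is mean ± 3.18 × s/√4, assuming roughly normal differences.
6. Plot all four pairs of absolute peaks. Also divide both time courses by their own differentiation's monoculture peak, so readers can see how long the advantage lasts.

Avoid counting the seven days as independent observations, since they come from the same filters. If the interval includes zero, report the estimate and say that it remains uncertain. If it lies above zero, state that pericytes increased TEER over a stable monoculture control.

Include the seeding recipe and the timing of the medium change in your methods. Limit the conclusion to paracellular tightness with this endothelial line and pericyte source, because resistance does not measure vesicular transport.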